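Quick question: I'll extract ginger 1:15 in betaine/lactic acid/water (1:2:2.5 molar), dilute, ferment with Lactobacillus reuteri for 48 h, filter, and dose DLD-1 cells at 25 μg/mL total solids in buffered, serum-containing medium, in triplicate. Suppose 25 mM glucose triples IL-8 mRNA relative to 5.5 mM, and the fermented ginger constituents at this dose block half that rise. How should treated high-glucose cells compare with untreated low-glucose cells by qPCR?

Let's set untreated low-glucose cells at 1. High glucose takes IL-8 mRNA to 3, so the rise is 2 units. Blocking half of that removes 1 unit and leaves us at 2.

Before accepting that, we should ask what else comes along with the ginger. Betaine and lactic acid survive filtration, and at 1:15 they could make up most of the solids. Could they acidify the medium, stress the cells or change IL-8 themselves? Let's take the extreme case in which all 25 µg/mL is solvent. One mole of betaine weighs 117 g and two of lactic acid weigh 180 g, giving roughly 10 µg/mL betaine and 15 µg/mL lactic acid, or about 0.085 mM and 0.17 mM.

We would generally need millimolar to tens of millimolar concentrations for appreciable osmotic, pH or lactate signalling effects. Our buffer easily absorbs that much acid, and the serum and the cells' own glycolysis supply considerably more lactate. Any lactate or acetate made during fermentation falls under the same 25 µg/mL ceiling. Carryover is therefore unlikely to shift the result, and a ginger-free fermented solvent blank should look much like untreated cells at the same glucose level.

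We might also worry that mostly solvent solids leave very little ginger. That would matter if we were predicting potency, but our supposition already specifies what the ginger constituents do at this dose.

So we expect treated high-glucose cells to show about twice the IL-8 mRNA of untreated low-glucose cells, or two-thirds that of untreated high-glucose cells. With a stable reference gene and near-perfect amplification efficiency, that is a ΔΔCt of about −1 against low glucose, compared with about −1.6 without treatment. The response is partly suppressed but remains above baseline.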